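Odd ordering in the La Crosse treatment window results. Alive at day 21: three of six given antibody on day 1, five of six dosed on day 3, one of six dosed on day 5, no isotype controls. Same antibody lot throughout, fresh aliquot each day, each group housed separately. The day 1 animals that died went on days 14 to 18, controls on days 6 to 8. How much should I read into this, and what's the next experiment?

Read little into the ordering, since three versus five of six is compatible with chance (Fisher's p is about 0.55) and treatment is confounded with cage. Earlier dosing usually protects better. The late deaths are more interesting. Early antibody may have suppressed virus and blunted priming, allowing rebound as it waned. Escape is less likely. One dose can postpone disease beyond day 21, so keep following all survivors.

- Repeat with 12 to 15 per group across several cages, including isotype controls, and follow to about day 90. That will resolve only large differences. Retest all three dosing days, since timing effects and relapse vary between models.
- Add a day 1 arm redosed around day 7. Rescue would implicate waning cover.
- Measure treatment antibody and endogenous responses on days 7 and 12 to distinguish rapid clearance from poor priming.

First, test any stored brains from the late deaths for virus and sequence the glycoprotein genes. Epitope changes would favour trying an antibody combination.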